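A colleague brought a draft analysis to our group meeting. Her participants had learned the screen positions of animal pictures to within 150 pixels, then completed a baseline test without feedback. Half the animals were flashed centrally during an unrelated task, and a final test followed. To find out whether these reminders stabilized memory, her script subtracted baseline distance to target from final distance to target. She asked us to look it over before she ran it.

We recommended making drift, the distance between each animal's two placements, her primary score: sqrt((x2 − x1)² + (y2 − y1)²). Such forgiving training leaves personal offsets, which a reminder plausibly preserves. Her subtraction would score a move from 60 pixels left of target to 60 above it as no forgetting.

She should first verify, across both conditions together, that drift averages below final error for most people, keeping error otherwise. She can then test uncued minus cued drift against zero. Accuracy belongs in the report too, especially as drift's extra sensitivity is unproven.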